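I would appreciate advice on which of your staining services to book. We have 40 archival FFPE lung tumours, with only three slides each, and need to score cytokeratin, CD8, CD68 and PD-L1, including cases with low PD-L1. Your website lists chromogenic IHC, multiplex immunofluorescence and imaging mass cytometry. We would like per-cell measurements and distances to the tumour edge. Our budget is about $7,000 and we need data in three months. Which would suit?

I'd book multiplex immunofluorescence with tyramide amplification. It puts all four markers and DAPI on one section, is sensitive enough for low PD-L1, and gives per-cell measurements and distances across the whole tumour edge.

Conventional chromogenic IHC would need four slides per case, or duplex staining, and makes it harder to distinguish PD-L1 on macrophages from that on tumour cells. It is the better choice if you mainly need a clinical tumour proportion score. Imaging mass cytometry is worthwhile for dozens of markers, but it samples small regions, can miss weak PD-L1 and would probably exceed your budget.

Use one slide per case for the multiplex, reserve one for repeats, and keep the third for H&E or chromogenic PD-L1 confirmation of borderline cases. Optimisation should use spare lung tumour and tonsil, with a known low PD-L1 control in every run. Pilot three or four cases before committing the rest. If the sections were cut months ago, tell us their age and storage conditions, because PD-L1 staining fades and low cases can look negative. Meanwhile, keep them cold, dry and dark.

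Your budget allows $175 per case, which could be tight with analysis included. Request a quote covering staining, whole-slide scanning, autofluorescence removal, cell segmentation and a table of each cell's phenotype, intensities and distance to the edge. Specify whether that means the invasive margin or the border of each cytokeratin-positive nest, and have a pathologist check the outlines, since normal lung epithelium also stains. If the quote is too high, doing the analysis yourselves in the free QuPath software is the best saving.

Three months is realistic with an established panel, allowing roughly a month each for the pilot, staining and analysis, but please confirm panel availability and turnaround when booking.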